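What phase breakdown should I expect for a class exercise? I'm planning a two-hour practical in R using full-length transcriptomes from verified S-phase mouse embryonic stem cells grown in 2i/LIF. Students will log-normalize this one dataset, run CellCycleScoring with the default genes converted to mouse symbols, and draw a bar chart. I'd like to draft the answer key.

Best answer: Look at how the categories are awarded. When two require a match to imported patterns and the third takes the leftovers, any weakness in those patterns swells the third. Your patterns originate in human tumors, and the leftovers are named G1, so students may decide that most cells aren't replicating.

You can't calculate the size from that rule. Independent scores centered on zero would give about 25% G1, but in these cells expect over 50%. The cause is probably a species or cell-type difference, which renaming genes leaves intact.

Write in the key that G1 will be the tallest bar and is wrong. The sparse S calls should lie below about 40% genome replication, and the G2/M calls above about 70%. Then explain that progression markers seldom carry between systems, so proper staging means measuring DNA and RNA in the same cells and choosing genes that vary with the fraction replicated.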